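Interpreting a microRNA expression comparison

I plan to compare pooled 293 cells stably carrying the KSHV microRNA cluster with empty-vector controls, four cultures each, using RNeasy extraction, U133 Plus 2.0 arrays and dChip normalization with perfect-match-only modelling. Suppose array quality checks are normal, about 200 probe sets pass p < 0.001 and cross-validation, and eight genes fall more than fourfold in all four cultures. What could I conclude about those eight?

I'll follow the RNA from the cells onward. Stable selection can leave populations that differ for reasons unrelated to the insert, but pooling averages over integration sites, and the empty vector controls for selection. A fourfold fall would require a change across most of the population, which is unlikely by accident unless very few clones founded the pool. The microRNAs could, however, lower a transcript either by binding it or by repressing one of its regulators. Weeks of expression allow plenty of indirect effects, and the array cannot distinguish them.

At extraction, standard RNeasy loses most RNA below about 200 nucleotides. That leaves the microRNAs behind, but I am measuring messenger RNAs, which are retained. Labelling then depends on poly(A) tails and favours 3′ ends, so deadenylation or a different transcript end could exaggerate a fall, though probably not account for eight large ones.

At hybridization and modelling, perfect-match-only estimates retain some nonspecific background, which tends to compress fold changes rather than invent them. Chance would put roughly 55 of the array's 54,000 or so probe sets below p < 0.001, a meaningful share of the 200, but consistent fourfold changes are very unlikely to be among those.

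I would conclude that these eight transcripts are really and substantially reduced in cells carrying the cluster, most likely as a consequence of its expression. They are good candidate targets, with direct binding and protein changes still unproven. I would confirm them by RT-qPCR, then test directness with microRNA inhibitors and seed-mutated 3′ UTR reporters.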